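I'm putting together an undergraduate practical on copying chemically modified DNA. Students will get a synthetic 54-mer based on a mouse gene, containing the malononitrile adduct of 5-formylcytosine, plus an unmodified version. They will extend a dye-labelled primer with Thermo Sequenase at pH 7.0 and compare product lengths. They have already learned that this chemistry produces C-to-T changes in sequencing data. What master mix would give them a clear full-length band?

What they have learned will lead them to ask for plenty of dATP, which would work against them. Near neutrality this polymerase also accepts G across from the adduct. Strands that receive G continue more readily, while those that receive A tend to linger as short products.

Make the mix from individual stocks so that the final reaction has four times as much dGTP as dATP, namely 150 and 37.5 µM. Add 75 µM each of dCTP and dTTP. Each student needs 4 pmol template, 3 pmol primer and 2 U polymerase in 10 µL. Timetable two hours at 60 °C, because insertion at the adduct is slow.

The recipe has been used on few templates, so rehearse it with yours, alongside a tube with the two purine concentrations swapped. Compare the short and complete products. If you need to drop dATP further, the unmodified oligo will reveal stops caused by running short of it.

Tell the class that this mix is unsuitable for C-to-T assays, whose signal depends on A insertion.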